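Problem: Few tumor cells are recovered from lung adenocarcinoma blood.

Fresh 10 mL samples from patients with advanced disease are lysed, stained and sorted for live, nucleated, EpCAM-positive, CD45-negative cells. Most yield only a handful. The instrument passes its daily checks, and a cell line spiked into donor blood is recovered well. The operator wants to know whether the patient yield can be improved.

Remove the CD45-negative requirement first, along with any CD45 depletion beads. Some circulating tumor cells carry CD45, which leukocyte vesicles can supply within hours. Ordinary spiked lines start without it, so their recovery hides the loss.

1. Stain fresh blood with CD3, CD14, CD16, CD19, CD20 and CD56 in a single lineage channel. Use separate channels for CD45, EpCAM, viability and a nuclear stain. Omit anything the tumor expresses, such as CD56 with neuroendocrine differentiation. CD66b may catch CD16-negative granulocytes, but is unvalidated.
2. Draw wide singlet and scatter gates, because the missing cells can be as small as leukocytes. Select live, nucleated events.
3. Split by lineage and retain both sides. Select EpCAM-positive cells on each, using fully stained healthy blood and fluorescence-minus-one controls to place the threshold.
4. Sort the lineage-negative cells into CD45-negative and CD45-positive tubes.
5. Sort the lineage-positive candidates into a third tube. Tumor cells can carry CD3, CD14 or CD16, but other cells land here too, so image these before counting or discarding any.
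6. Image EpCAM/CD45 double-positives to exclude doublets. Where possible, profile copy number in every subset, looking for alterations absent from the patient's leukocytes. Sort extras, since most may fail sequencing quality control.
7. Measure each subset's background in 10 mL of healthy blood. Escaped leukocytes mainly contaminate the CD45-positive tube.
8. Test recovery with tumor cells cultured for about 16 hours across a permeable insert from leukocytes. Confirm that they gain CD45 and stay lineage-negative.
9. Calculate cells per mL as (both lineage-negative subsets + verified lineage-positive tumor cells) / blood volume, and list the subsets individually.

The gain varies between patients, so never substitute a fixed correction factor. Genomic support for the added subsets is thin, which makes your own verification important. EpCAM-negative cells and clusters are still missed, and prognostic cutoffs established for CD45-negative counts do not apply to the combined total.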